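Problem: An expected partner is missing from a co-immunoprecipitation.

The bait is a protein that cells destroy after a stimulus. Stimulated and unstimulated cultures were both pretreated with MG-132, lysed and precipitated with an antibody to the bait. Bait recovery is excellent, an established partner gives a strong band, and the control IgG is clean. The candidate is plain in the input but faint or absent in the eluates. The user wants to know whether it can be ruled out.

It cannot be excluded until it has been tested without the proteasome inhibitor. These drugs can move different partners in opposite directions. With HMG CoA reductase, MG-132 can give more bait and more associated Insig-1, yet less associated UBIAD1. Good controls thus say little about the missing protein. Having the drug in both cultures does not cancel the problem, as it may suppress the very change being measured.

To resolve this, protect the bait by harvesting early.

1. Follow bait and bound partners through a time course with no inhibitor. Pick an early point at which binding has begun and enough bait remains. A partly degraded bait is usable.
2. Repeat the vehicle and stimulus treatments at that time, scaling up the cultures if necessary. Check additives inherited from degradation assays. For reductase, omit geranylgeraniol and extra mevalonate.
3. Run the same two treatments with inhibitor alongside, since some interactions benefit from it. If only two samples are possible, make both inhibitor-free.
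4. Lyse cold in mild detergent with protease inhibitors, using 1% digitonin for reductase. Precipitate the bait, and use stimulated lysate for control IgG.
5. For each lane, calculate (partner signal − background) ÷ precipitated bait signal. Verify that known partners respond to the stimulus, preferably more than one.
6. Judge the candidate across all conditions. Until the repeat is done, write only that binding was undetected in proteasome-inhibited cells.

Take particular care with enzymes under product feedback. A stabilized enzyme might make enough product to displace a partner, although that explanation is unproven. Support for the effect itself is narrow and indicates weakened binding, with no estimate of how common it is. The parallel comparison is the check for your system. Inhibitors remain suitable for detecting ubiquitinated bait or establishing that degradation needs the proteasome.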